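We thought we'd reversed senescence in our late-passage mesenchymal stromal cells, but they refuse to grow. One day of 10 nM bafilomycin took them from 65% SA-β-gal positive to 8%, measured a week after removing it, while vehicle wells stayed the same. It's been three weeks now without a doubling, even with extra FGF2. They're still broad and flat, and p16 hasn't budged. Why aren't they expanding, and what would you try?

They are almost certainly still senescent. Bafilomycin blocks lysosomal acidification, and SA-β-gal reports a lysosomal enzyme that cells don't need in order to stay arrested. You have probably suppressed the stain. In drug-treated cancer cells, that effect can last at least a week after a one day pulse, though its duration in stromal cells is uncertain. Unchanged p16, flat morphology and three weeks without a doubling all agree, and FGF2 won't override an established p16 arrest.

Lingering bafilomycin toxicity could be adding to the problem, since impaired lysosomes limit iron supply and nutrient recycling. Poor serum or medium is less likely, and is easily excluded if early-passage cells grow in the same batch.

I'd run one comparison, using early-passage and late-passage cells, each given vehicle or the same pulse. At washout and one week later, count cells and measure size, p16 and lamin B1, with a 48 to 72 hour EdU label to catch slow cyclers. Record SA-β-gal separately and keep it out of your senescence score. Don't rely on LysoTracker to validate the stain, since it can be bright while SA-β-gal is still suppressed. Low EdU and lamin B1 in both late-passage groups, whatever their color, means nothing was reversed. If the young cells also stall, the pulse is itself cytostatic. Restain a spare well of your current culture now, too. Returning blue would support temporary suppression, though continued pallor wouldn't show rejuvenation.

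If you need cells, thaw an earlier passage or start from a new donor. Seed at around 2,000 to 5,000 cells per cm², split at 70 to 80% confluence, and use 2 to 5% oxygen if available. FGF2 at 1 to 5 ng/mL or platelet lysate helps when used from early on. Track population doublings and bank early. For a long-lived line, introduce hTERT into young cells and recheck differentiation.

If reversal is the goal, p16 knockdown is a more direct test, though established arrest may also need p53 or p21 suppression and may still persist. Require sustained doublings and track individual large cells through division, because outgrowth of a few nonsenescent cells can look just like rescue. I wouldn't spend more time trying to expand the treated flasks.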